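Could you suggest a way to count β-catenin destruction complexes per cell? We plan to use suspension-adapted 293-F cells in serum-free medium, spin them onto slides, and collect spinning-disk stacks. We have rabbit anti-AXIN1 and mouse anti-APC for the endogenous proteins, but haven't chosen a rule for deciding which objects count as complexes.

Any rule based on two markers meeting assumes that only their normal partnership brings them together. A derived cell line inherits its ancestor's transforming genes, and their products may bring host proteins together too. Such clusters pass antibody controls and chance-overlap tests because both proteins really are present.

Your cells descend from HEK293, where adenoviral E1B-55k can sweep native AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate, typically a single one of 1–4 µm. Simple overlap would then give about one huge complex per cell and miss the dispersed ones. This probably extends to 293-F, but that is a suspicion, and even reports from other derivatives disagree. You'll need to look, without relying on size or position.

Build your rule around a third stain, for E1B-55k, using a direct conjugate if antibody hosts clash. Threshold it against cells that lack the protein, segment in three dimensions, and fill enclosed holes, because E1B-55k coats the outside of the body. Allow a margin for your resolution and registration error. Report overlapping objects as E1B-associated, and remove them before detecting dimmer candidate foci in at least 100 cells.

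This rule hasn't been benchmarked, so test it with two independent E1B-55k siRNAs and a control, blotting at about 72 hours. Bodies that depend on it should become rarer. Then confirm your conclusions in an unrelated, WNT-competent line without E1B-55k.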